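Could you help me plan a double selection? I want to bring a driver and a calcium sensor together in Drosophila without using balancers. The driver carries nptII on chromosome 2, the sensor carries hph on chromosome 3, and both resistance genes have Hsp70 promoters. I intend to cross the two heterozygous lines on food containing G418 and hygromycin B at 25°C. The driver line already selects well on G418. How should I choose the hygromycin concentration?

Choose it together with a heat shock treatment. Your G418 success shows that leaky expression supplies enough NptII, but hph can need induction even at a site where other markers do not. Without heat, a dose that removes non-carriers may kill your double carriers too, while a gentler dose may let through flies lacking the sensor.

1. Dry 8 mL of food per vial overnight and poke about 20 holes three-quarters deep. Add 160 µL of aqueous drug at 50 times the final concentration and allow 48 hours for soaking.
2. Calibrate hygromycin alone first. Set up sensor heterozygotes crossed to wild type, and non-carriers of the same background, across a dose series including vehicle. Use four vials per condition, with and without heat.
3. Add three pairs per vial on day 0 and keep them at 25°C.
4. After 24 hours, give the heated set 30 minutes in a 37°C water bath. Submerge the vials only three-quarters to help the parents survive, then return them to 25°C. Repeat on days 3, 5 and 7, and remove the parents.
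5. Count adults through day 21. Divide the yield on drug by the vehicle yield under the same heat treatment.
6. Take the lowest dose that kills all non-carriers while leaving the test cross near 50%.
7. Pilot your real cross on both drugs with that heat schedule. One quarter of the offspring inherit both constructs, so expect about 25% relative survival. Confirm both by PCR, since doses that work separately need checking together.

The hygromycin evidence rests on one cassette at one site, and the schedule is not a proven optimum. Your unheated vials will show whether this insertion can manage without induction. Behavioural effects are not established, so rear any flies for behavioural assays in a later generation without drug or heat.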